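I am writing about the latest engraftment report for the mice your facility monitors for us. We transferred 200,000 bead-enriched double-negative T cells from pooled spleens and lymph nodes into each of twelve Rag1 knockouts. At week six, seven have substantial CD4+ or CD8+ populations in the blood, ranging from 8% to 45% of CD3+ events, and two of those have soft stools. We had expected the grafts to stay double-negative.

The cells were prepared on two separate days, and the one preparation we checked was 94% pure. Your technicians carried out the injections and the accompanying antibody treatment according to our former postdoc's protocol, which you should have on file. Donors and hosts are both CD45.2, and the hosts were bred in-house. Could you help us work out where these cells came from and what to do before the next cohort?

These most likely grew from contaminating conventional T cells. At 94% purity, each mouse received up to 12,000 unwanted cells, which can expand enormously in Rag1 knockouts. Soft stools may indicate transfer colitis, so those two need veterinary review and all twelve need regular weighing.

Coreceptor re-expression is less likely, as is a breeding error, which regenotyping and staining for B cells would reveal. CD45.2 cannot distinguish donor from host here.

We should first match affected mice to preparation day, litter and dosing records, and confirm which antibody was given. If it was meant to deplete contaminants, inadequate dosing could explain the outgrowth.

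Next time, follow enrichment with sorting to above 99% TCR beta-positive, double-negative cells, check every preparation, use CD45.1 donors and bleed hosts before transfer.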